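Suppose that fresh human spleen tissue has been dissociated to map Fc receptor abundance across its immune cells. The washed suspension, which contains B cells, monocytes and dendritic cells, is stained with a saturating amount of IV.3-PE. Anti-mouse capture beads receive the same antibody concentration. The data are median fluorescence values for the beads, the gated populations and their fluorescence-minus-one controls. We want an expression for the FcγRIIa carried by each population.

Fluorescence reflects bound antibody. Fitting log capacity = a + b × log F to the beads gives the conversion C(F), so the background-corrected count is

N = C(F stained) − C(F control).

Saturating IV.3 fills FcγRIIa and also a fraction f of FcγRIIb, giving

N ≈ IIa + f × IIb.

The relative error is thus f × IIb/IIa. A tenfold IIb excess and an illustrative f of 0.1 would double the count. The control lacks IV.3 and cannot remove this term. Generic Fc block leaves it too, and dilution leaves IIa unfilled.

We must instead drive f toward zero in every measurement tube. On ice in azide buffer, apply a validated Fc block, then 10 µg/mL unlabeled aglycosylated 2B6 (N297Q) for about 15 minutes to occupy IIb. Add IV.3 without washing, incubate about 20 minutes, and wash cold. Now N approximates IIa binding sites, which can undercount receptors up to twofold.

Evidence about f varies between laboratories, so test the prediction: blocking should leave B cells near background and monocytes essentially unchanged.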